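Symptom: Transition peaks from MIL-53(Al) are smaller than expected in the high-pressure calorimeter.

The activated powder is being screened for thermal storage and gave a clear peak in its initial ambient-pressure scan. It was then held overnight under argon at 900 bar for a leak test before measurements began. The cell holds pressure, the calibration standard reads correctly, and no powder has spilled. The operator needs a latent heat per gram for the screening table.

Dividing by the loaded mass and reporting the result as MIL-53's latent heat could count powder that no longer transforms. Gas entering a flexible framework can lastingly displace its transition and leave much of it inactive or densified, well below published damage thresholds.

Whether argon does so here needs checking. Characterize the recovered solid afresh with a wide ambient-pressure scan and quantitative diffraction on both sides of the transition. From the mass fractions, calculate f = 1 − w(dense) − w(untransformed). Report both the heat per total mass and that value divided by f, labeled as argon-exposed.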